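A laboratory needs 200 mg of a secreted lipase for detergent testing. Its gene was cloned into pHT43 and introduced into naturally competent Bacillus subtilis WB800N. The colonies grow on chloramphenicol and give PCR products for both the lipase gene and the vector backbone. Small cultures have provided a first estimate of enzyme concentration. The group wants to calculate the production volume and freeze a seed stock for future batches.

The required volume is the target mass divided by the recoverable yield per litre. That yield depends partly on gene dosage, so work out what these colonies could contain.

Competent cells import DNA as linear single strands. Rebuilding a replicating circle usually requires a rare plasmid multimer, but a strand can also survive by recombining with matching chromosomal DNA. WB800N supplies such a match at ispA, where it carries a pBR322-derived plasmid with bla, the ColE1 origin, much of tetA and cat interrupted by neo.

A resistant colony could thus hold free plasmid, an integrated cassette or just the marker. All three give bla or ColE1 products, as does the untransformed host. The first two also give the lipase product. The distinguishing evidence must therefore be recovery of the plasmid itself.

Moving to a remnant-free host such as KO7 is preferable. Staying with WB800N leads to these steps.

1. Restreak several candidates, and include untransformed cells in every test.
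2. Amplify a vector-insert junction to eliminate clones lacking the cassette.
3. Test neomycin resistance. Loss suggests replacement of the disrupted cat, while retention leaves integration possible.
4. Incubate cells with 1 mg/mL lysozyme for 30 minutes at 37 °C, then miniprep.
5. Compare uncut and digested DNA with the original construct. This is the deciding test: require free plasmid and the full fragment pattern, both missing from the host.
6. If DNA is scarce, transform E. coli and digest several recovered plasmids. This is less conclusive, since rare excised circles also transform.
7. Bank passing clones, measure their yield and recheck the plasmid after expression.

Use that yield to calculate the volume for 200 mg. The yield penalty from integration has not been measured, so no correction factor can rescue an estimate from an unverified clone.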